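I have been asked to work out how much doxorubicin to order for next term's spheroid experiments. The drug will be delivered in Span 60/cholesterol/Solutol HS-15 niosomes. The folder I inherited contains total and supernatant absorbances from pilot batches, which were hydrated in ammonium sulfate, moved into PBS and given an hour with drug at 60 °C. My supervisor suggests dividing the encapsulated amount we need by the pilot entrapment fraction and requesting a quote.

First I must redo the loading at room temperature, with 0.1 M Tris, pH 9.0, outside, for about an hour in darkness. The pilot's heating suits liposomes but seems to collapse these niosomes' gradient, and replacing PBS could roughly double measured entrapment. Budgeting from the folder would probably inflate our order.

The evidence is limited, so I will confirm the yield myself as 1 − supernatant concentration/total concentration. A vesicle-free spin will expose precipitate, while vesicles with Tris inside and out will show how much uptake needs no gradient. Then I can do the division.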